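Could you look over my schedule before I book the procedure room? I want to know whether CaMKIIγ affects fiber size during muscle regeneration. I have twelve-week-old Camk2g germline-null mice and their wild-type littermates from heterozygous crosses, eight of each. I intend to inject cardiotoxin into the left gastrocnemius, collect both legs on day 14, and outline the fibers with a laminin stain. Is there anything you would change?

Your schedule is fine as it stands. Timing becomes a problem when CaMKII is deleted with tamoxifen in satellite cells that have already made it. Those resting cells can apparently hold the protein for months, so one would deplete it with a round of injury and repair, verify its loss, and then injure again. Your animals have lacked a working gene since conception and have no stored CaMKIIγ to clear. An extra injury would add two months and burden the mice without improving the knockout.

Go ahead with one injection, using the same dose and technique in sex-matched groups. On day 14, section both muscles at the same level and have a colleague code the slides. Measure centrally nucleated fibers throughout each injured section, calculate a mean area for each mouse, and compare those means between genotypes. Use the right legs to see whether mutant fibers are smaller even without damage.

Describe any difference as an effect of losing CaMKIIγ throughout the animal, since this line cannot identify the responsible cell type.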